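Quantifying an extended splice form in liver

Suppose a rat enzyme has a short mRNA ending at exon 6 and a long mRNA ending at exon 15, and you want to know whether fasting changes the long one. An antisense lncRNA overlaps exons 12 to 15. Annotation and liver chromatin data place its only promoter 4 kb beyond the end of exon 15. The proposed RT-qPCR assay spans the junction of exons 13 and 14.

The proposed assay is appropriate. Late exons need extra scrutiny when an antisense promoter lies inside the gene. At Trdn in mouse heart, a sense RNA begins beside such a promoter and splices onto the long isoform's remaining exons, so primers there count both RNAs.

Here the promoter lies past the final exon. Any sense RNA starting beside it would travel away from the gene and could not include exons 13 and 14. The antisense RNA itself lacks their splice junction. Keep the primers, run the usual efficiency and no-RT controls, and compare fed with fasted livers.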